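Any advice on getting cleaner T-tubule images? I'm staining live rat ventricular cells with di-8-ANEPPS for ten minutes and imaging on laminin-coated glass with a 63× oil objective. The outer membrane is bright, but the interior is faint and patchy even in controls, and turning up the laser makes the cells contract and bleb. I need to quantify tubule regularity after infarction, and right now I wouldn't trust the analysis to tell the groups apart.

My best bet is that too little dye is reaching the tubules, and the extra laser is causing phototoxicity. I'd work through these in order:

1. Improve loading. Try 10 µM dye with 0.02 to 0.05% Pluronic F-127 for 20 minutes at room temperature, without serum or BSA, which bind it. Wash and image promptly. Comparing 10, 20 and 30 minutes on one control isolation will show whether loading is limiting.

2. Check the cells. Use quiescent, sharply striated rods within about four hours of isolation. Overdigestion and osmotic shocks damage tubules.

3. Collect light efficiently. Use a confocal at one Airy unit with roughly 100 nm pixels, low 488 nm power and broad emission collection (about 520 to 700 nm). Focus 3 to 5 µm into the cell, since oil objectives lose signal with depth, or use water immersion.

4. Limit contraction with low calcium Tyrode and 10 mM BDM, and find cells by transmitted light.

If it's still patchy, try CellMask Deep Red on the same batch. Clean tubules implicate your ANEPPS staining, while gaps with both dyes point to the isolation. WGA on fixed sections is a good fallback.

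For analysis, align cells, exclude the surface membrane and nuclei, and measure FFT power at roughly 1.8 to 2 µm spacing, alongside tubule density. Keep settings identical, analyse blind and nest cells within animals.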